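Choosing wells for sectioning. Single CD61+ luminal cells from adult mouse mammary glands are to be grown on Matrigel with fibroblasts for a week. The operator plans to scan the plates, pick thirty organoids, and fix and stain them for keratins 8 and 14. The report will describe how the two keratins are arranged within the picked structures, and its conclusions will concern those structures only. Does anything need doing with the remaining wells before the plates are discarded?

No further work on those wells is needed. Empty-looking wells matter when organoid counts are used to estimate how often a cell yields colony-forming cells. In adult luminal cultures like these, about half the wells containing such cells have nothing visible in them, so a comparison with basal cells by eye is misleading. That kind of study calls for replating pilot wells from each population, blanks included.

Here, no frequency is being estimated. The subject of the report is the picked organoids, and whatever remains in another well cannot alter the keratin pattern in a section. Replating would add about a week of culture without helping to answer the question.

Select the organoids under the microscope and record how they were chosen, including any preference for size or shape. Fix, embed and stain them with the usual antibody controls. Describe the material as visible organoids collected after a week of culture from single luminal cells. Then discard the remaining wells and proceed with the histology as planned.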